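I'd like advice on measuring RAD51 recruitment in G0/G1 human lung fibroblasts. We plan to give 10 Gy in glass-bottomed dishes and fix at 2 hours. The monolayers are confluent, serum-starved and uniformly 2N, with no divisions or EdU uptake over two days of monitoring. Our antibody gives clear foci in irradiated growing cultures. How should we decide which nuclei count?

You might fear that a blank result would just mean a poor antibody, but its performance in growing cells answers that.

What needs thought is inferring an earlier state from a fixed specimen, which fails when cells cross from one state to another before collection. Among cycling fibroblasts, some apparent G1 responders are probably daughters of cells irradiated in G2 or mitosis. That route depends on division, however, and you have verified that your monolayers don't divide. Their phase at fixation is their phase at exposure.

Simply use a DNA stain and count intact 2N nuclei. Take about 200 from each sham and irradiated dish, in three independent experiments, and report the difference in the RAD51-positive fraction as the response of quiescent cells.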